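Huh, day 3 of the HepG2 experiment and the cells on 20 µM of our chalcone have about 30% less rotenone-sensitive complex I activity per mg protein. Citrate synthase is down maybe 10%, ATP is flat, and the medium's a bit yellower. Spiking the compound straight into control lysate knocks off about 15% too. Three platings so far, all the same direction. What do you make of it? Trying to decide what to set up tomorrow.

My best bet is modest, real complex I inhibition, with the cells holding ATP steady through glycolysis, which would fit the yellower medium. Relative to citrate synthase the drop is about 22%, so having fewer mitochondria explains only part of it. The spike suggests a direct effect, but you can't subtract that 15% from the 30%, because washing and dilution leave an unknown amount of compound in the assay. There may also be a slower loss, through covalent modification (chalcones react with thiols) or less assembled enzyme.

Tomorrow I'd start with a dose series in control lysate at 0, 5, 10, 20 and 40 µM, with and without rotenone, added either immediately or 30 minutes before the assay. Inhibition that grows with preincubation and survives pelleting and washing the membranes suggests covalent action. Include blanks without lysate and check the starting absorbance, because chalcones absorb around 340 nm and could account for a small apparent effect. If that's a problem, use the DCPIP-coupled assay at 600 nm.

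I'd also plate cells for 2, 24 and 72 hour exposures, washing them well before harvest. A full effect at 2 hours favors direct inhibition, whereas a growing one points to accumulation or enzyme loss. Keep spare pellets for an NDUFB8 blot or blue native gel, and measure complex IV to see whether the loss is selective. Save the medium for lactate and normalize to cell number, since color alone could just reflect density.

To see whether it matters to the cells, run a parallel plate in glucose-free medium with 10 mM galactose and dialyzed serum, with rotenone as the positive control, and read ATP at 6 and 24 hours. A drop only in galactose supports a respiratory defect, although mild inhibition may not show. If you have a respirometer, permeabilized cells are the more direct test: slower respiration on glutamate and malate with normal respiration on succinate would place the defect on the complex I side.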